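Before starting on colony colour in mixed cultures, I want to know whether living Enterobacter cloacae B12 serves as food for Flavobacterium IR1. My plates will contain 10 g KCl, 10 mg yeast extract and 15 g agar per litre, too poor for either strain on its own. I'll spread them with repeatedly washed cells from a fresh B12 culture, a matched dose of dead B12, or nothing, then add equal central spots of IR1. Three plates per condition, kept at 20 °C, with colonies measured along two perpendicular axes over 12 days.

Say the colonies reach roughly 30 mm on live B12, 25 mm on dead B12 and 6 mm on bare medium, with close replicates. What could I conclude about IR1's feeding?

The obvious reading is that IR1 gets food from living B12. Colonies reach five times the diameter seen on bare medium, and repeated washing makes carried-over broth an unlikely source of nutrients.

Could IR1 merely be scavenging cells that were already dead or that starved on the plate? A fresh culture contains few dead cells, and enteric bacteria tolerate starvation at 20 °C fairly well, so corpses and leakage should supply only part of the biomass, and slowly. The dead-cell plates offer the whole dose from the first day. Scavenging alone should therefore leave colonies on live B12 lagging behind, yet they do at least as well. Diameter reflects gliding as well as growth, so the extra 5 mm does not establish that live cells are more nutritious, but sustained expansion on such poor medium is reasonable evidence of feeding.

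The straightforward reading holds: B12 supplied alive serves as food for IR1, supporting expansion about as well as dead B12. Predation is the likely route, although these measurements do not record killing itself.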